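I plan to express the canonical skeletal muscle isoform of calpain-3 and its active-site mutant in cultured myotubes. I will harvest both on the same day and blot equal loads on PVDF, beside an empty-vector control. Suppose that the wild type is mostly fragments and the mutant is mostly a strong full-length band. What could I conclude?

You would be reading an enzyme's activity from its own breakdown, so it matters who does the cutting. A catalytic mutation prevents self-cleavage alone, and where other enzymes contribute heavily, the lanes can hide a real difference. The splice variant hMp84 in melanoma cells is probably such a case: its mutant fragments much like the wild type, yet does little of the wild type's harm.

For that to obscure your comparison, self-cleavage would have to be a minor route. You have the muscle isoform in muscle cells, where rapid autolysis is known to dominate, and the mutant is expected to accumulate largely intact.

Read the blot in the usual way. You could conclude that the lost fragments depend on calpain-3's own activity, and that the mutation preserves the full-length protein by blocking autolysis.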